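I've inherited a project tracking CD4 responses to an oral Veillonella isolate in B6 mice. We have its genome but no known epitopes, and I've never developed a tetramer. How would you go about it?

Find the epitope first. I'd prime with peptides, since bacterial priming can leave responders too rare to detect.

1. Predict I-Ab binders from abundant surface or secreted proteins.
2. Immunize subcutaneously with pools of nine (100 µg each, 25 µg LPS, incomplete Freund's).
3. On day 12, run CD4 IFN-γ ELISpots with peptides and, separately, killed bacteria to test natural processing. Both should exceed adjuvant-only controls.
4. Resolve single peptides, define cores, and request PE and APC tetramers for two from the NIH Tetramer Core.
5. Check that oral colonization primes those cells. Stain at 10 nM for an hour at room temperature, with magnetic enrichment, naive mice and an irrelevant tetramer control.

If predictions miss, immunize with about 10^8 killed bacteria in adjuvant and make hybridomas around day 10. Screen Veillonella-specific, MHC II-dependent clones against an E. coli genomic expression library, or lysate fractions with mass spectrometry. Map hits with overlapping 15-mers.

Allow six to twelve months. Meanwhile, track responses by CD154 upregulation after lysate stimulation.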